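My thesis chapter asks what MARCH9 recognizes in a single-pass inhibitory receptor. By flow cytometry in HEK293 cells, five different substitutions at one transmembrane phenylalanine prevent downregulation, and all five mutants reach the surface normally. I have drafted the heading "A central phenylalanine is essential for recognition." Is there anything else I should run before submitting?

Yes, test a receptor whose whole hydrophobic segment, phenylalanine included, is polyvaline of unchanged length. Five substitutions can all interfere in the native helix even though the original residue is unnecessary in a plain one.

Keep the boundary anchors, juxtamembrane regions and intracellular lysines. Interpret the construct only if it assembles and its surface level is comparable. From geometric means with ligase (P), without ligase (M) and without receptor (B), obtain susceptibility as 1 − (log P − log B)/(log M − log B). Run wild type and a resistant tail truncation in parallel.

Normal susceptibility would mean your phenylalanine is dispensable, although native valines would still need checking in polyleucine. Resistance would support a sequence requirement, more strongly if another ligase still acts. In that case, add the phenylalanine back and watch for partial rescue. Check also that most nonpolar and weakly polar substitutes impair downregulation, with effects three, four and seven residues away. Scan several residues outside each boundary too.

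For now, your heading can say "Substitutions at a central phenylalanine prevent downregulation."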